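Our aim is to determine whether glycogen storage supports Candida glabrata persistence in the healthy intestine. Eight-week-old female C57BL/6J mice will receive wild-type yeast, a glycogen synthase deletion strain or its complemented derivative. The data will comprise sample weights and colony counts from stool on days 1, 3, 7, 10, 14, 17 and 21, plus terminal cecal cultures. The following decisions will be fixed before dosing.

The comparison will begin only after a local wild-type pilot in several cages. Evidence for 21-day carriage without antibiotics is limited to a single facility, and in other labs similar doses can disappear within a week. The cause is unknown.

All animals will have standard chow and unmedicated water, since suppressing bacteria could rescue a poor competitor. Each will receive one gavage of 10⁸ cells, apart from separately caged saline controls.

The pilot passes if controls remain negative and most inoculated mice level off and are positive on day 21. We anticipate about 10³ CFU/g in the cecum, so demanding 10⁵ would reject a working model. Failure will prompt checks of viability and detection. Ampicillin at 1 mg/mL in water will be considered only for real clearance, and reported as altering the microbiota.

Burden equals colonies × dilution factor × homogenate volume ÷ (plated volume × sample grams). Undiluted homogenate will always be plated, with extra plates for sparse counts. Each group's proportion positive will accompany its log CFU/g and one-colony detection limit, because a defect may appear as clearance.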